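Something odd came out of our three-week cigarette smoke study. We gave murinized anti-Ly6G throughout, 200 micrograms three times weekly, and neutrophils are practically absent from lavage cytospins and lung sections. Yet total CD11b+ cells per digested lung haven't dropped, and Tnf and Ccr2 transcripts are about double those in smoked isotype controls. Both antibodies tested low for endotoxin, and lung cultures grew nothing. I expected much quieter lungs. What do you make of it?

My best bet is that Ly6C-high monocytes and their macrophage progeny have replaced the neutrophils. Murinized anti-Ly6G can raise monocytes even while depleting neutrophils completely, though you'll need to confirm this in lung. Monocytes express CD11b and Ccr2 and make TNF, and smoke keeps recruiting them without neutrophils. I'd consider three explanations, in this order.

1. Monocyte supply or recruitment has increased. The mechanism is uncertain, but depletion can raise G-CSF and myeloid output, and it removes the apoptotic neutrophils whose uptake normally calms macrophages. Higher absolute monocyte and recruited macrophage counts would support this. Percentages won't do, since they rise simply because neutrophils are gone.

2. Immature neutrophils are escaping. Even murinized antibody can leave young cells with band or ring nuclei that are easily misread, and bound antibody masks Ly6G staining. Your clean cytospins and sections make this less likely, although digests also include intravascular cells. If you find them, pilot more frequent dosing or a shorter depletion window.

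3. The transcript increase is partly compositional. Changing the cell mixture can raise bulk Tnf and Ccr2 without changing expression per cell. Neutrophils contain little RNA, so their loss alone is unlikely to double either. Sorted-cell qPCR would resolve this.

The quickest test is one flow panel on lung and blood with counting beads: viability, CD45, CD11b, Ly6C, CCR2, CD64, Siglec-F, CD11c and intracellular Ly6G or S100A9. Monocytes will be Ly6C-high and CCR2-positive, while escaped neutrophils will be Ly6C-intermediate and S100A9-high. Inject labeled anti-CD45 intravenously three minutes before euthanasia to separate vascular from tissue cells. Meanwhile, you can stain your existing sections for CD68 and S100A9, and measure Ccl2, Csf3 and TNF protein in stored material.

Next time, include air-exposed mice on each antibody to see whether depletion alone does this, and sample just before a dose. If monocytes are up, repeat with another regimen, such as rat 1A8 with its own isotype control. It may spare monocytes but depletes less well and can fade over three weeks, especially in B6 mice, so verify that neutrophils stay down and monocytes stay at control levels in blood and lung. You can also combine depletion with CCR2 inhibition or Ccr2 knockout to test whether monocytes drive the Tnf. A CXCR2 antagonist, with the same counts, is a useful fallback that limits neutrophil recruitment without mass cell killing.

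For now, I wouldn't interpret this group as simply smoked lungs minus neutrophils.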